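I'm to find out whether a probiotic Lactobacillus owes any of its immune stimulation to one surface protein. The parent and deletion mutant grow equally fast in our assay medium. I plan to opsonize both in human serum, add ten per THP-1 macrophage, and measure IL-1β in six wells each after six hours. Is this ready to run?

Anyone would ask first whether the mutant is simply sickly, but the matching growth answers that.

My hesitation is that I'm reading one property from a number that two things can raise. Whichever group has more of the second gets credit for the first. Memory tests have this trouble when they count calling a lookalike picture "new" as spotting a change: forgetting the original earns the point too.

My second contributor could be how many bacteria get eaten. If the serum-coated mutant is ingested twice as readily, and release is proportional to load, halved activity per bacterium would vanish. I'd dismiss a protein that matters.

Equal input doesn't guarantee equal intracellular dose, so the plan needs more. I'll measure uptake and IL-1β for both strains with and without opsonization, which can itself suppress release. For uptake, I'll allow 30 minutes, kill outside bacteria with antibiotic for an hour, then wash, lyse and plate. Since IL-1β needn't depend on ingestion, I'll also run both strains with cytochalasin D, verifying the block by plating. If release stays unchanged, I won't blame uptake.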